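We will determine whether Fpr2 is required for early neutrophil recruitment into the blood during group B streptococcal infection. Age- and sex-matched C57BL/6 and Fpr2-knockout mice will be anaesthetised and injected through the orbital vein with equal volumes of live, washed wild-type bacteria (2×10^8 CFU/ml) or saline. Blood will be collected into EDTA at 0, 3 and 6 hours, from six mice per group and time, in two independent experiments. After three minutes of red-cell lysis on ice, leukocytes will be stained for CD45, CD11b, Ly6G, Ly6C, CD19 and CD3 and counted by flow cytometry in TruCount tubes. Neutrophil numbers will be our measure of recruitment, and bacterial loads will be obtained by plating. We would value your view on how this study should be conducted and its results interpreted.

Let's draw the blood as a tank, with neutrophils entering from the marrow and leaving by sticking to vessels, entering tissue or dying. We want to read a difference in level as a difference in inflow, so we should check the exits.

The streptococcal haemolysin can kill neutrophils, and knockouts that clear bacteria poorly would face more of it. Could that mimic failed recruitment? If we inject 100 µl, we deliver 2×10^7 CFU, or roughly 10^7 per ml of blood, against roughly 10^6 neutrophils per ml. But liver and spleen should remove most bacteria early, leaving around one per neutrophil or fewer. The haemolysin is largely bound to the bacterial surface, and extensive killing generally needs sustained contact with many bacteria per cell. To halve the count, we would probably need heavy, persistent bacteraemia, which our plates would reveal. It is an unlikely main explanation, especially if counts diverge at 3 hours while loads are still similar.

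The other exit is margination and migration into tissues. This certainly occurs, so our count measures net accumulation in blood. However, losing a chemoattractant receptor should, if anything, slow that exit, which would tend to shrink a knockout deficit. It mainly makes an unchanged or higher count harder to interpret.

We can therefore run the study as designed, counting CD45+ CD11b+ Ly6G+ cells per microlitre, processing promptly, avoiding washes once the beads are present, and plating blood from the same mice. We compare the rise over time-matched saline controls between genotypes, which accounts for anaesthesia, injection stress and baseline differences. A smaller or later rise in knockouts, despite equal or higher bacterial loads, supports a requirement for Fpr2 in early recruitment into blood. Similar rises at similar loads would indicate that it is dispensable at this dose and over these times.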